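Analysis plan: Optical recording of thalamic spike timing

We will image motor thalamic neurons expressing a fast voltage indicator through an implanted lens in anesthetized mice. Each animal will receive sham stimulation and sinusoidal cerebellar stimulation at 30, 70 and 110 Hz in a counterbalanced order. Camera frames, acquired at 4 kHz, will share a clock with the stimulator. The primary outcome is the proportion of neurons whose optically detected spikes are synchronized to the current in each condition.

The test statistic for every neuron and frequency will be max(|mean(exp(iθ))|, |mean(exp(2iθ))|), where θ denotes the stimulus phases of its N spikes. Values above a conservative 4.2/√N will count as synchronized, with sham scored identically.

The first term, ordinary phase locking, is insufficient because cerebellar current can produce two opposing firing phases, particularly at the most effective frequencies. Their contributions cancel regardless of how spikes are detected. The second term recovers them by doubling each angle. Since their prevalence in mice is uncertain, we will review every phase histogram.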